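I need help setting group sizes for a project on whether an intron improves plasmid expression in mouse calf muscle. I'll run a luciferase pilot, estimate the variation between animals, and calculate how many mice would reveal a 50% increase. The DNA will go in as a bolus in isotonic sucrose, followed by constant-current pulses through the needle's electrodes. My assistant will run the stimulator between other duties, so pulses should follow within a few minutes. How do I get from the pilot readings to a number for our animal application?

Change the delivery schedule before collecting the pilot. In mouse gastrocnemius, sucrose lowers conductance for only a short time, and pulsing one minute late at constant current gives about half the expression. That is a larger fold change than the one you hope to detect. Uneven waits would enter your calculation as animal variation and lead you to request more mice than you need. The likely mechanism is that returning conductance reduces the voltage, and so the field, at your set current.

1. Reserve your assistant for the whole session, or work the trigger yourself. Before each insertion, have the instrument connected and ready to give five square pulses of 4 ms at 50 mA, limited to 120 V.
2. Prepare the plasmid at 2 µg/µL in 10% sucrose. Load a needle bearing two 2 mm electrodes with a 1 mm gap.
3. Anesthetize the mouse and insert until the first electrode has crossed the fascia.
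4. Deliver 50 µL, move forward the remaining 2 mm to center the electrodes, and pulse without a pause. This is the step that protects your estimate.
5. Afterward, write down the voltage and calculate conductance as G = I/V.
6. Image all animals at the same time after delivery. Take the natural logarithm of each signal and find the standard deviation, s, of those values.
7. For two independent groups, 80% power and a two-sided 5% significance level, use n ≈ 16s²/d² per group. Here d = ln(1.5), so n is about 97s², rounded up.

Because n grows with the square of s, avoidable scatter is expensive. Giving every mouse the same three-minute wait would make timing uniform, but would sacrifice signal. Write immediate pulsing into both the pilot and the main experiment, and put the n from that pilot in your application.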